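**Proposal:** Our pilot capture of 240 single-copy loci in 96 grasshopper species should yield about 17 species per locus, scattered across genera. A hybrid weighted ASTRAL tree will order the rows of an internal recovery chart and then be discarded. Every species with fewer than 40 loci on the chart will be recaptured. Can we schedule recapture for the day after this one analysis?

**Review:** A single method is being trusted with very patchy input, which is where a normally superior method can lose its place. At about 82% missing, your loci are in the range where hybrid weighted ASTRAL, for no established reason, can become less accurate than ASTRAL-III. If relationships were the goal, I would request Asteroid and unweighted ASTER alongside ASTRAL-III.

To do harm, though, a wrong branch must feed into a decision. Your tree may well contain some, but it only sets row order. A species has the same locus count wherever its row appears, so every possible topology gives the same recapture list. Run hybrid weighted ASTRAL once, apply the 40-locus cutoff, and book recapture for the next day.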